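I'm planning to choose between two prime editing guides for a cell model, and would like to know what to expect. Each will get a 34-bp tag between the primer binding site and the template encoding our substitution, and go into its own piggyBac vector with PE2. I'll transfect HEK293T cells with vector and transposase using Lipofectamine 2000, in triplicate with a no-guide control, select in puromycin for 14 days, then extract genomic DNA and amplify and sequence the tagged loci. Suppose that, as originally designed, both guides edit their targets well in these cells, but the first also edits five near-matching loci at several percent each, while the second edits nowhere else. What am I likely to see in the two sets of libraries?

Tag-based mapping was developed for nuclease breaks that capture a short, separately supplied DNA duplex. It relies on the tag marking sites where the enzyme acts, and on tag sequence in genomic DNA coming mainly from those sites. Both assumptions need checking when the tag is encoded in a prime editing guide.

The tag turns a substitution into a sizeable insertion, so the tagged guide might misrepresent the original. However, the spacer and primer binding site, which govern nicking and priming, are unchanged, and the original template still supplies homology at the end of the new flap. Insertions of 34 bp are well within the reach of PE2, and HEK293T cells expressing it for 14 days are a favourable setting. Efficiency may fall unevenly between loci, but erasing the contrast would require all five sites, each normally edited at several percent, to become undetectable. That is unlikely, although a weak site could be missed.

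The second assumption holds less well, because every selected cell carries integrated guide cassettes containing the tag. These can amplify and may supply most of the raw reads, without appearing in the no-guide control. They are recognisable by their flanking guide and vector sequence, so their main cost is depth. As a rough illustration, ten cassettes and 0.01 tagged copies of an off-target locus per cell would give that locus 0.1% of reads, or about a thousand in a million.

With that sort of depth and vector reads filtered out, the first guide's libraries should show its target plus most or all of the five near-matching loci, recurring across replicates. The second guide's should show essentially only its target, and the no-guide control only scattered background. Read shares will not equal the original editing percentages, but the comparison should correctly favour the second guide.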